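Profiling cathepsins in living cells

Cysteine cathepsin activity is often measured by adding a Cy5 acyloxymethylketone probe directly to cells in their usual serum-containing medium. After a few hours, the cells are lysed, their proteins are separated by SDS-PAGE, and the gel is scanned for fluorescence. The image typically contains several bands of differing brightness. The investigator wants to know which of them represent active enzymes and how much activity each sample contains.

Run an inhibitor control and a nonreactive amide control, and count only bands that the inhibitor suppresses and the amide fails to label. The former tests dependence on protease activity, and the latter tests dependence on the warhead.

Surviving a denaturing gel is insufficient evidence of reaction, because non-quenched probes can label serum albumin without their warhead. Expect a strong band near 66 kDa from both active GB123 and its amide GB125. Quenched GB119 labels it only weakly, but may miss cathepsin B.

As a starting point, pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO, then add 1 µM probe for four hours. Include a vehicle-only lane, which should be blank, and scan the entire gel. Cathepsins B and L, at roughly 24–35 kDa, should fade with inhibitor while albumin persists. Integrate each qualifying band separately, since lane totals exaggerate activity and understate inhibition.

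The evidence is qualitative and limited to one probe family, so establish what the amide labels in every new system.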